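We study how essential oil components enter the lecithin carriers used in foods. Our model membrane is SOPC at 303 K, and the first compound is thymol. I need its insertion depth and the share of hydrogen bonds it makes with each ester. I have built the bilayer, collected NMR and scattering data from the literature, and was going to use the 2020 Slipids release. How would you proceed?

Begin with original Slipids, and let a thymol-free comparison decide. In POPC, the newer release buys better headgroup and glycerol order at the cost of a roughly fourfold rise in sn-1 order error and coinciding ester depths, all with no telltale change in area. SOPC has the same backbone, but the evidence covers only POPC at one temperature, so you need to check your own lipid.

Give both versions the same setup, using particle-mesh Ewald, Verlet lists, dispersion corrections and cutoffs of 1.4 nm.

First ask whether the stearoyl (sn-1) ester is the deeper one. With z measured from the membrane's middle, |z(sn-2)| − |z(sn-1)| should clear zero by more than its block-averaged error.

Then convert each C–H bond's angle θ to the normal into S = ⟨3cos²θ − 1⟩/2. Compare with your NMR values in three groups: headgroup with glycerol, sn-1 and sn-2. Be suspicious if the hydrogens sharing sn-1 C2 or C3 are more than 0.02 apart. Use your scattering thicknesses, interpolated to 303 K, as a supporting check.

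Keep whichever version handles the esters and upper chains best, and state where it falls short. Since you want bonds assigned to individual chains, repeat the main thymol run with the other.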